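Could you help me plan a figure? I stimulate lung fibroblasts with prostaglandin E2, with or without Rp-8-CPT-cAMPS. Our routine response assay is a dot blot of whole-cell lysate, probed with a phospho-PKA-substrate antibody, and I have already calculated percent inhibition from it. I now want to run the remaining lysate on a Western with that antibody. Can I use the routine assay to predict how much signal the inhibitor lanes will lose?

Both sets of data arise when receptor-driven cAMP activates protein kinase A (PKA) and an antibody detects the many proteins it phosphorylates. The dot collects those proteins in one spot, and the Western spreads them along a lane.

Predicting a blot from another assay goes wrong when that assay measures a downstream function with its own reserve. A function may need only one small, saturated PKA pool, so it can persist while bulk phosphorylation falls. Your routine assay, however, already measures bulk phosphorylation, in the same lysates and with the same antibody. Go ahead and expect roughly the same inhibition.

Load equal protein from basal, stimulated and inhibitor-treated samples on one gel. Keep detection within its linear range, integrate each whole lane, and normalize to total protein. For each independent culture, calculate inhibition as 1 − (increase over basal with inhibitor)/(increase over basal without inhibitor), then report the mean and its uncertainty. Use whole lanes for the comparison, since individual bands can differ from the total.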